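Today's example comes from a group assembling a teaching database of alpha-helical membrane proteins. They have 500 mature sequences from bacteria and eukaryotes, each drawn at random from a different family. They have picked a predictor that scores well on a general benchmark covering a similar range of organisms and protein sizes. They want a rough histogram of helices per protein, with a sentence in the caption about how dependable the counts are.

We have hundreds of sequences and a single program, so should we distrust the published score? Think about when that score becomes misleading. A benchmark is stripped of redundant sequences. A family is full of them, and if the program stumbles over a helix they all share, it can stumble hundreds of times. In that setting you test several predictors on known members, and you prefer curated annotation or a consensus constrained by experiments.

Now look at how our group sampled. Each sequence comes from a different family. A weakness peculiar to one family can touch just one entry in 500. Their collection resembles the benchmark, so its score is a reasonable guide, and they can go ahead as planned.

First, they run the chosen predictor with its recommended settings and record the version. These are mature sequences, so the cleavable targeting peptides are already gone.

Second, they count the predicted membrane segments in each protein and confirm that every sequence produced an output.

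Third, they draw the histogram and label its axis as predicted helices.

Fourth, they quote the benchmark accuracy as an approximate expectation. They need the figure for whole proteins, because a single wrong helix makes a protein's count wrong. The caption should add that performance varies between laboratories, and a routine look at a few entries with known structures will help catch a faulty setup.

That completes the job. A rough overview of this collection needs no subfamily testing and no weighted consensus. If someone later expands one entry into hundreds of close relatives, they will have a different kind of collection, and they will need to measure accuracy within it.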